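When a little is enough for a full response, you can remove a lot and see no change.

Inject flies with a highly lethal bacterium, and a mildly weakened mutant may kill just as its parent does, probably because both overwhelm the defences. They separate when you lower the dose until a few flies survive the parent.

Or give hybrid male flies a chromosome segment from another species. Their preference may shift, yet they still reject that species' females completely, probably because the remaining cues suffice. In both cases, an extreme test conceals a real change.

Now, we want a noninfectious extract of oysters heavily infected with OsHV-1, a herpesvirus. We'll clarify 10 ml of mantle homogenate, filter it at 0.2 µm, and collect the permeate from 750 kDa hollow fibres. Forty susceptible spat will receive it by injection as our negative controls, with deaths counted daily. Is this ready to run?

Notice that we're relying on a reduction to switch off a very strong response. Such responses can persist until almost nothing is left. Our spat stand where the injected flies stood, and leftover virus, like the leftover courtship cues, may be sufficient. Our controls could die, and we might blame something other than virus.

The flies can't tell you whether a membrane leaks. You have to know that 750 kDa fibres can pass about 5% of OsHV-1, infectious particles included, whatever size arguments suggest. A twentieth of the dose can be about as lethal as all of it, probably because mortality is still saturated.

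So change the plan. A gentler test would expose the difference, but we need clearance. Start at 500 kDa, the largest cutoff with some evidence of a nonlethal permeate, and accept it only if spat injected with your own permeate survive like those given seawater.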